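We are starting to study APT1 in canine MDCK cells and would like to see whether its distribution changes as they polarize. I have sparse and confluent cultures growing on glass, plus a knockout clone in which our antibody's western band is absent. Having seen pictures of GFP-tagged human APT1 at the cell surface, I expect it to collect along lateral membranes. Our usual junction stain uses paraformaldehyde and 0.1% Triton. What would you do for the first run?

Try hot SDS antigen retrieval as a replacement for permeabilization, keeping your junction protocol as the comparison. An antibody that blots well may detect no endogenous APT1 after Triton, presumably through epitope masking. Don't select conditions for lateral staining, either. Surface and Golgi localization are probably imposed by GFP, whereas retrieval shows mostly mitochondria in human cells.

Fix for 20 minutes at 37°C in 3% paraformaldehyde. Quench with 50 mM ammonium chloride for 10 minutes, with three PBS rinses before and after. The essential part is a 30-minute incubation in pH 9.0 buffer containing 5% SDS, 10 mM Tris base and 1 mM EDTA, followed by heating the plate for 5 minutes at 95°C. Keep the glass covered with buffer. After cooling, rinse at least three times, block overnight in 0.5% BSA, and apply each antibody for 30 minutes, washing after each.

Findings differ among groups, and dog cells may need other conditions. Put your knockout through both protocols to identify genuine signal, co-stain for TOM20, and make sure the monolayer stays attached.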